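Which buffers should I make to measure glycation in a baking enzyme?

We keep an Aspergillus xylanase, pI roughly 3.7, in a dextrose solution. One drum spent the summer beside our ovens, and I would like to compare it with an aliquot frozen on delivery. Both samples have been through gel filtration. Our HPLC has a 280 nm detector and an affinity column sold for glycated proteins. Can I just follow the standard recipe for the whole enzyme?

Best answer: Assuming that is a boronate column, use less salt. Standard recipes call for 250 mM ammonium acetate and sometimes magnesium, either of which can make ordinary acidic enzyme bind as though glycated. Try plain 100 mM ammonium acetate, pH 8.6. Using your delivery aliquot to judge background, go only as low as repeat injections of both samples agree. Be generous with sorbitol, because full elution takes around 400 mM. Apparent glycation is the bound peak's share of both peaks. Evidence beyond one enzyme is lacking, so have both peaks checked for glucose adducts by mass spectrometry.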